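How do you find which enzyme supplies a bacterium's hydrogen sulfide? You inhibit a candidate, say with aminooxyacetate, and wait for output to drop. But output can climb, probably because the inhibitor also hits sulfide-consuming enzymes while other producers carry on. Notice the general point: a drug's effect on a neighbouring process can outweigh the one you bought it for.

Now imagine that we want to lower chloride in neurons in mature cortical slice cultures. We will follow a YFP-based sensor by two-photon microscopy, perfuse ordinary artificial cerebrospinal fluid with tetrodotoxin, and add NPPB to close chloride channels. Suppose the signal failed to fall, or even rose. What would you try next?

Again we are closing one path among several, and the rest need not carry on unchanged. NPPB is our aminooxyacetate, and chloride is our sulfide. The neighbour, however, is the membrane potential, so we will need an electrode. In dissociated hippocampal neurons NPPB causes depolarization, which probably drives chloride inward through other routes. For slices that is a suspicion. But if you blame YFP's acid sensitivity and press on, you may be loading the very cells you meant to deplete.

So ask next whether the blocker really raises chloride. Keep the dose, replace bath chloride with gluconate until about 8 mM remains, let the slice equilibrate, and apply it again. If influx was responsible, the rise should go. Check with a pH indicator as well, since substitution can change acidity. Then, back in normal solution, record in current clamp and see whether NPPB depolarizes the cells as the signal climbs.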